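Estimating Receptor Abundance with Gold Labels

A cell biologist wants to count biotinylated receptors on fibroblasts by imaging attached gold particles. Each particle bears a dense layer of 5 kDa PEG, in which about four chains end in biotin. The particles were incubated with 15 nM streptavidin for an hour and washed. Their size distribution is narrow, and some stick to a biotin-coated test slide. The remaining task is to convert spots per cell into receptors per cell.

First rebuild the label with a shorter background, such as 3 kDa PEG around the 5 kDa tethers. A rare biotin level with a dense brush is largely buried, and streptavidin may bind it at only 10²–10³ M⁻¹s⁻¹. An hour at nanomolar concentration then leaves most particles without protein, even at a hundredfold excess. The active label dose is far below the nominal dose, and incomplete labelling is mistaken for low receptor abundance. Sizing cannot exclude this.

Next, load the new particles at 15, 150 and 1,500 nM, adding them slowly to stirred protein. Wash, equalise particle concentrations, and measure initial capture on biotin slides, subtracting a blocked control and staying well below the transport limit. The plateau supplies a saturated reference. Mean loading is m = N × (rate/reference rate), with saturated loading N at most four, and the empty fraction is exp(−m). This estimate assumes linear capture and has been examined in few systems.

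Count receptors only with a saturated batch, confirming that more label yields no more specific spots.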